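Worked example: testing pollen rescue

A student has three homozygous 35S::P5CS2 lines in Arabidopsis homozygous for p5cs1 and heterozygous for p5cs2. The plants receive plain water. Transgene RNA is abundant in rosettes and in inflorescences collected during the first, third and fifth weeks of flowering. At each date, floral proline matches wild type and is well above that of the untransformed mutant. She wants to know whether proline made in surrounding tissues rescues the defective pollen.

A rescue test can mislead when 35S-driven P5CS goes silent around flowering and floral proline falls to the mutant level. In that case, watering twice weekly with 100 mM NaCl from the onset of flowering can restore proline. Here, expression and proline remain high in the flowers throughout the scoring period. Salt is unnecessary, and the student should continue with plain water.

1. Grow wild type, the untransformed mutant and all three lines together under the same unstressed conditions. Confirm each plant's genotype, since p5cs2 segregates.
2. Include a line with pollen-specific P5CS expression as a positive control. Add a tapetum-driven line if the conclusion is to cover all surrounding tissues.
3. Measure free proline in at least three inflorescence samples per group from the plants being scored. If possible, assay stage 9–10 anthers and pollen separately, because proline in a flower need not reach its pollen.
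4. Stain a promoter-GUS reporter grown alongside them to establish where the promoter is active in the anther.
5. Count normal and aberrant grains from several plants per group, using coded slides. Expect nearly half the grains to be aberrant in the untransformed mutant, and almost none with full rescue.
6. Pollinate emasculated wild-type flowers with pollen from each group and genotype the offspring. Calculate transmission as the number carrying p5cs2 divided by the total genotyped. Expect almost zero without rescue and 50% with full rescue. This step matters because grains that look normal may still be infertile.
7. Compare each line with the untransformed mutant on both outcomes. Intermediate values indicate partial rescue.

If the positive control works but the 35S lines resemble the mutant, the negative result is informative, because their flowers contained the extra proline. It shows that synthesis in the tissues where 35S is active is insufficient under these conditions. Whether the tapetum can supply the pollen must be judged from the tapetum-driven line.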